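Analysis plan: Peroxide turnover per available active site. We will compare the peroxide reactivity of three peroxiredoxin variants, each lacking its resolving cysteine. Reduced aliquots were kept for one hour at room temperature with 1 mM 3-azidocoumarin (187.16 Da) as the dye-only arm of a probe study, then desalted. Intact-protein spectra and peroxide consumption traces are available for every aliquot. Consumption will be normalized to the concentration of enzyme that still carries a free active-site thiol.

We will not equate total protein with free thiol, because millimolar aryl-type azide can modify reactive cysteine within an hour without copper or alkyne. Deconvolution will cover the parent, the sulfenamide at +159.15 Da (azide minus 28.01), and sulfur loss at −32.06 Da. Assuming similar ionization, available enzyme will be estimated as total protein multiplied by parent signal divided by the summed signals of all protein forms. Omitting either product would inflate that estimate. Since evidence for this reaction is narrow, we will check assignments against thiol-blocked protein and measure each variant separately.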